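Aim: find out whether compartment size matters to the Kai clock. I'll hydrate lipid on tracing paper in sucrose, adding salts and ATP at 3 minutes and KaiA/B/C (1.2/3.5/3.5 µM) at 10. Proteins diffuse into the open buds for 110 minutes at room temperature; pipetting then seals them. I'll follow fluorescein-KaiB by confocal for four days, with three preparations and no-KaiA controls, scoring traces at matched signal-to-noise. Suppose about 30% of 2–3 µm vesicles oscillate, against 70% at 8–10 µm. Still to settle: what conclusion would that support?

It would support the conclusion that size matters: in this system, small vesicles are less likely to sustain Kai oscillations than large ones, provided the gap recurs across the three preparations.

The obvious worry is that small vesicles give fewer photons, so rhythms could be missed. Scoring at matched signal-to-noise deals with that, and the no-KaiA controls show how often noise or drift passes as a rhythm. Both size classes also share the same protein mix, loading time and temperature.

The direction makes physical sense. A 2.5 µm vesicle has about a fiftieth of the volume of a 9 µm one, and 3.6 times the membrane area per volume. The clock works only within a range of protein concentrations and ratios, so uneven loading or loss to the membrane could push more small vesicles outside it. These are routes by which size could act, and the percentages don't choose between them. I'll report a size dependence in the fraction oscillating, with counts per preparation, and leave the mechanism open.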